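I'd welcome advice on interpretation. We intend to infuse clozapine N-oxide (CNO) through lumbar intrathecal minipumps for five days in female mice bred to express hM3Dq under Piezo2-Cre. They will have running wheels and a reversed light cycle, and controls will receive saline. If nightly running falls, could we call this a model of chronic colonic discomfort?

Your interpretation rests on one marker picking out one kind of cell. Whatever else bears the marker gets included, and its properties are then assigned to your target. People sorting astrocytes see this when they accept every event stained by their antibody and find neuronal and blood vessel transcripts in the "astrocyte" profile.

The Piezo2 lineage extends well beyond the colon, and a lumbar catheter doesn't guarantee local action. A single intrathecal injection of 78 pmol, enough to sensitize the male colon, gives these females dyspnea within 20–30 minutes, probably via lung afferents. I can only suspect the same of slow infusion, but you could be scoring breathlessness as discomfort.

I wouldn't search for a gentler pump rate. Lowering systemic doses has uncovered no usable window either, and ordinary male doses are lethal to these females. Confine the receptor to colonic afferents by injecting retrograde Cre-dependent hM3Dq virus into the colonic wall of Piezo2-Cre mice without the receptor allele. After two months, check breathing and colonic sensitivity with 2 mg/kg CNO intraperitoneally, then monitor breathing again during a pilot infusion. Run males as positive controls, because females may develop no hypersensitivity to model.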